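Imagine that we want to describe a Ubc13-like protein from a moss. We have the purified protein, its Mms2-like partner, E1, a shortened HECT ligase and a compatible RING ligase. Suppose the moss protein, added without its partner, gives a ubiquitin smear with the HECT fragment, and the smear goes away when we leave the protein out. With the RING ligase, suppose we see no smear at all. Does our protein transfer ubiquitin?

A quick verdict would mistake the first blot for proof of transfer, or the second for proof of inactivity.

A shortened HECT ligase can make chains with a noncatalytic E2 variant and still leave the no-E2 lane blank. We have only slim evidence, from a human ligase with protozoan proteins, so in moss it is a possibility to test. As for the missing smear, human Ubc13 needs its partner to build K63-linked chains with RING ligases such as RNF4 and Arkadia. Ours may need help too.

So first give our protein just E1, ubiquitin and ATP, and look for a shifted band that vanishes on reduction. Keep the partner out, because it can deplete that band. Next, run the ligase assays both with and without the partner. Include a no-E2 lane and a folded, separately purified catalytic cysteine-to-alanine mutant at the wild type's concentration. Search the whole gel for monoubiquitination and free chains, right down to di-ubiquitin.

If our protein charges and makes a product that the mutant cannot, we conclude that it transfers ubiquitin.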